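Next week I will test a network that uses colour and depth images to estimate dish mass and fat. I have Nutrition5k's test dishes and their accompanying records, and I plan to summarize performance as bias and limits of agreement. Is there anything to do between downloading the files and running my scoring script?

Yes, check the recorded weights. Nutrition5k builds its references from ingredients, and huge overstatements in under 1% of test dishes leave mass and fat limits up to ten times too wide. Your script would attribute that spread to the network.

Before viewing predictions, screen for impossible totals, abnormal ingredient amounts and ingredients that disagree with the dish mass. Use the pictures to correct gross mistakes, then recalculate mass and all nutrients. Run your script on both label versions with identical predictions, and publish both outputs along with the number of corrections.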